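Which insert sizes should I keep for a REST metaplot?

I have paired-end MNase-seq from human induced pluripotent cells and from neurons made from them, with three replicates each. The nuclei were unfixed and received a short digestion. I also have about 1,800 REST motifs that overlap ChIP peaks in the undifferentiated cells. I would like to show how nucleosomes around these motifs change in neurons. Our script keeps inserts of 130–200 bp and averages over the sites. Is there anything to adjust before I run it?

Best answer: Change the size filter first. In a light native digest, an occupied REST site can leave central fragments of roughly 122–137 bp, with a tail reaching core nucleosome lengths. Your script could draw the REST complex as a nucleosome, then make its departure look like nucleosome eviction.

1. Make two sets of reads, starting with 162–188 bp for neighbouring nucleosomes and 122–137 bp for the central particle. Leave 138–161 bp out of the nucleosome set. Losing the 147 bp reads hurts, but many lightly digested nucleosomes retain linker DNA, and that extra length lets you separate them.

2. In the pluripotent cells, plot insert length against midpoint distance from the motif. Put your nucleosome cutoff above the lengths where the central cloud fades, while keeping the clouds on either side. A whole-library histogram will not help, because REST sites supply so few of its reads.

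3. Confirm comparable digestion and use the same cutoffs throughout. For each set, count midpoints in 10 bp bins, take a three-bin moving average, and divide by the mean over the plot. The result describes positioning and cannot give absolute occupancy.

4. At bound sites, look for a short-fragment peak on the motif and a long-fragment gap between ordered arrays. The gap could still contain fragile nucleosomes that your filter hides.

5. Cluster the motifs by their central signal in pluripotent cells. Plot both sets for those same clusters in neurons to expose subsets that the average blurs.

6. Before naming the particle or claiming REST has gone, do REST ChIP in both cell types and H3 ChIP after light and heavier digestion. Central H3 that drops with digestion suggests fragile nucleosomes. Arrays alone do not show binding, as they may outlast the central signal.

These windows come from one protocol and cell line, the particle's identity is unconfirmed, and other labs' findings are mixed. Let your own plot in step 2 decide the limits.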